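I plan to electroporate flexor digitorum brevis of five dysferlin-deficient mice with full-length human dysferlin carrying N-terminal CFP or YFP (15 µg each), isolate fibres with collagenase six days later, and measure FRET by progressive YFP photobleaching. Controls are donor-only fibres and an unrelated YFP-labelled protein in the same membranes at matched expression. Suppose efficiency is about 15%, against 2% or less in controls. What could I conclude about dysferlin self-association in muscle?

You could conclude that dysferlin self-associates in living adult muscle fibres, as dimers or larger complexes. FRET requires fluorophores within roughly 10 nm, and 15% is well above your controls. The donor-only fibres exclude a bleaching artefact in the CFP channel, while the matched membrane protein accounts for crowding and chance encounters.

Could the tags make dysferlin behave unnaturally? To explain this result, they would have to create an association that the native protein lacks. Any weak attraction between CFP and YFP is also available in your unrelated-protein control, which gives 2% or less. Tag-induced aggregation is unlikely too, because a roughly 27 kDa domain at the cytoplasmic N-terminus leaves the C2 domain sequences intact and is at the opposite end of this roughly 237 kDa protein from its membrane anchor. Steric interference would more probably weaken a real interaction.

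The result is therefore good evidence of specific self-association in muscle membranes. The 15% is an average that depends on geometry and donor–acceptor pairing, so it does not give the number of subunits or the fraction associated.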